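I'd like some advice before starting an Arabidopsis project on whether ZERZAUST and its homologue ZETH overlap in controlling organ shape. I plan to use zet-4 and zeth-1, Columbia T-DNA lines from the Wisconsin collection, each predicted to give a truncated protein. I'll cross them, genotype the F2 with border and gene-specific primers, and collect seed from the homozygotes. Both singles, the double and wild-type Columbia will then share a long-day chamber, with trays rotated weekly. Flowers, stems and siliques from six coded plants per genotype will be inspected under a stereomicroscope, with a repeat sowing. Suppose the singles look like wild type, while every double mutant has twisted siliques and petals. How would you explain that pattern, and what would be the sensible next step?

Let's start with what else the insertions bring along. T-DNA lines can carry unrelated mutations, so could those cause the twisting? A single recessive mutation should also show in its homozygous parent line, and an unlinked one would segregate independently of our genotypes. We would need a hidden mutation shared by all the doubles yet absent or silent in the singles, or interacting mutations linked to both insertions. That is possible, especially if we bulk from one F2 plant, but much less likely than two homologues covering for each other.

Could our handling twist the organs? The primers only touch extracted DNA, and any leaf sampling happens a generation earlier. The T-DNA marker is also present in the normal singles, and no herbicide selection is planned. Soil, trays, lighting and rotation are shared, while drying under the microscope lamp could curl a petal but would hardly twist siliques in just one genotype.

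We should also ask whether truncated proteins retain activity. If so, we might underestimate the full loss-of-function phenotype, but the genetic interaction would still stand.

So we would read this as ZERZAUST and ZETH acting redundantly in petal and silique shaping in Columbia, with either gene sufficient for visibly normal form under these conditions. Next, we should introduce a genomic copy of each gene, under its own promoter, separately into the double mutant, using a selectable marker the lines do not already carry. We expect either to restore normal shape, which would confirm the assignment.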